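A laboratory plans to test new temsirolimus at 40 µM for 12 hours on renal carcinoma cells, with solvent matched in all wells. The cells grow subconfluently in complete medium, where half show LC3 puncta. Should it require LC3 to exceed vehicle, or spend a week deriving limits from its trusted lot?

Solvent effects are the usual worry, but the matched vehicle covers them.

More troubling is that a standing amount must report a rate. Anything removed quickly can look scarce however fast it arrives. A tagged protein can deliver cargo into plant peroxisomes yet barely be detectable there, possibly because it is destroyed or exported after entry.

Here autophagosomes arrive and lysosomes remove them, and the punctate baseline suggests heavy traffic already. Requiring a rise could reject good drug.

Spend the week. In high-flux cells, active inhibitor can lower puncta and LC3-II within hours by speeding clearance. Establish the direction and limits in three independent runs of the trusted lot, comparing vehicle, drug, 40 µM chloroquine and both. If that lot lowers LC3, pass the new one when both LC3 measures fall within the reference range, chloroquine prevents the fall, and phospho-S6 disappears with drug alone.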